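When a calculation treats a guess as a fact, the error can come out looking like a discovery. Geneticists comparing pools of strains grown for different periods often divide each strain's decline by the generations elapsed. If decline isn't steady, perhaps because counts hit a floor, genes seem to matter more in one condition. Repeating the experiment repeats the illusion.

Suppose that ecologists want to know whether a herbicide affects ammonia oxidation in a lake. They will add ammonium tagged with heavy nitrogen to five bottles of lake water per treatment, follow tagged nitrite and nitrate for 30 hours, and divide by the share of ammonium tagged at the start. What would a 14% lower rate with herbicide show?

Their divisor, like the geneticists', presumes steadiness, and any departure will be charged to the treatment. Lake organisms continually release untagged ammonium, so progressively more oxidation goes unseen. If herbicide speeds that release, unchanged activity will look suppressed.

The result alone would therefore not show inhibition, however straight the lines or close the replicates. Evidence is limited, but drops of this size can disappear under a second method, probably because of such dilution. Before accusing the herbicide, the ecologists should measure the tagged share about four times and divide by its time average, or run parallel bottles with tagged nitrite and measure how fast oxidation adds untagged nitrite.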